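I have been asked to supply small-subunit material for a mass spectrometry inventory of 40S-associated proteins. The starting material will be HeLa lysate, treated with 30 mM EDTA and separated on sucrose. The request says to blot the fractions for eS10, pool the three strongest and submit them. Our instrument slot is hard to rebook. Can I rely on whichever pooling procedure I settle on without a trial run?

The inventory depends on pooling the right tubes, and eS10 (RPS10) would pick the wrong ones. In EDTA-treated HeLa lysate it is undetectable in the 40S peak and sits near the top. I would be submitting small complexes under a 40S label.

I can rely on locating the subunit by absorbance and 18S rRNA without a pilot, since I will measure those on the actual gradient. EDTA at 30 mM also works for dissociating lysate with 10 mM magnesium chloride, though I will confirm that the polysome and 80S peaks go.

I cannot take old fraction numbers on trust, because treated subunits sediment more slowly. Nor can I assume a substitute antibody will work, as the behaviour of other 40S proteins is not established. Any marker needs comparing with rRNA in our buffer.

I will therefore run an untreated partner, keep all fractions, and test aliquots for intact rRNA and full-length protein beside input. My report will say that absence from the inventory does not exclude 40S binding. I will pool the 18S peak only after seeing the RNA.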